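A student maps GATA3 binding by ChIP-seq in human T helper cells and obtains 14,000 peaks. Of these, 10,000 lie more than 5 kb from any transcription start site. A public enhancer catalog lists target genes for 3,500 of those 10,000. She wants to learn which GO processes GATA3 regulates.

**Where should the other 6,500 distal peaks go?** Each goes to the gene with the nearest start site, as the promoter peaks do. The 3,500 keep their catalog targets.

**Why not exclude them?** A missing link often reflects an incomplete catalog. Exclusion discards real binding and forfeits the advantage that links offer over proximity alone in enrichment testing.

**Should she stretch enhancers to 1 kb to catch more peaks?** No, she should retain their original boundaries. Stretching worsens enrichment results far more often than it improves them.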